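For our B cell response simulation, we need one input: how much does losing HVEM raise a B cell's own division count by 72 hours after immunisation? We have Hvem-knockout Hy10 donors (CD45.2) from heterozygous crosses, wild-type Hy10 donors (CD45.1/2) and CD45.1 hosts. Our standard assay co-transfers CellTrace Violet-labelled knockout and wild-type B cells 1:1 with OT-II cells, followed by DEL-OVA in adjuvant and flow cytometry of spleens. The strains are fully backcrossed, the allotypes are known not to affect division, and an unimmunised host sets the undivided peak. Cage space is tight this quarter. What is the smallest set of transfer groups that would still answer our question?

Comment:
Our cheapest option is the standard mixture alone, so we should work out what its difference would mean. Both populations share antigen, adjuvant and host, and we can distinguish them from each other and from host cells. Backcrossing and the known neutrality of the allotypes make a marker swap unnecessary. CellTrace Violet should also resolve most divisions at 72 hours, so we have little reason to add an earlier harvest.

What we would be assuming is that the wild-type cells divide as they would without knockout neighbours. HVEM on a B cell engages BTLA on a helper T cell and restrains the help delivered. Over three days, knockout cells could capture more of a limited supply of OT-II help, pushing wild-type division down. We would then see a gap even if the knockouts had gained little themselves. Alternatively, they could stimulate the shared helpers and lift both populations, hiding part of the gain. With knockouts making up half the transferred B cells, we cannot assume either effect is negligible.

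That matters because our simulation needs extra divisions relative to a normal response. Entering a competitor's loss as the knockout's gain would give it the wrong parameter. Transferring each genotype separately would remove competition between them, but would lose the internal comparison that shows whether neighbours are affected. Making knockouts very rare would reduce their influence, at the cost of fewer events and a changed assay.

Our heterozygous crosses should supply a better reference: wild-type CD45.2 Hy10 littermates, mixed with the same CD45.1/2 competitors. Comparing CD45.2 cells between mixtures estimates the gain, while comparing the competitors reveals any suppression or shared boost.

We will run two immunised groups, knockout plus wild-type and littermate wild-type plus wild-type, both at 1:1 with identical B cell and OT-II totals, alongside the usual unimmunised host. The shifting reference is only a risk, but we are reasonably sure this is the smallest version of our assay that can expose it.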